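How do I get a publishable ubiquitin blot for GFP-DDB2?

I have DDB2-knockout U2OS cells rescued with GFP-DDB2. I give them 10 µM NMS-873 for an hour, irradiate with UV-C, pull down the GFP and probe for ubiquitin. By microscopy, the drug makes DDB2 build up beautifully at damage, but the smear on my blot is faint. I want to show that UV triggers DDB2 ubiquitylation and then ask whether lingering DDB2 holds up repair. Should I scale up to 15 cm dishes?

Best answer: Drop the NMS-873 pretreatment before changing anything else. An hour of p97 inhibition can strongly suppress UV-induced ubiquitylation, probably because ubiquitin gets locked in existing conjugates before you irradiate. That loss can outweigh whatever you trap, so your bright spots may contain more DDB2 carrying less ubiquitin. MG132 can do the same thing.

1. Irradiate drug-free cells with 30 J/m² UV-C. Harvest at 15 minutes, with a few time points on either side to locate your peak.
2. Lyse under denaturing conditions, and digest with nuclease to recover chromatin-bound DDB2 for the pulldown.
3. If you still want the drug, compare vehicle, pretreatment, and addition at or just after irradiation. Late addition is logical but untested, so keep it only if it beats vehicle.
4. Give every treatment an unirradiated partner. Calculate ubiquitin signal divided by recovered DDB2, then divide by that ratio for unirradiated vehicle.
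5. Examine XPC ubiquitylation too, and free ubiquitin if you can. Losing these as well points to a general shortage.

For the repair question, rescue your knockout with DDB2 lacking its first 40 residues, alongside wild type. This deletion prevents detectable UV-induced ubiquitylation and modestly prolongs residence at damage. Confirm that it still assembles its ligase complex and supports ubiquitylation of other substrates, then compare XPC and TFIIH recruitment. Finally, add NMS-873 to the mutant cells. Any further defect reveals a drug effect beyond DDB2 ubiquitylation, such as lost XPC modification. The bare knockout cannot separate these, since it also loses that modification.

Results differ between labs, and depletion is an inference, so check vehicle against pretreatment in your own line. The evidence covers DDB2 and XPC in whole-cell material after an hour of drug. Shorter exposures, later harvests or isolated chromatin may behave differently, and the inhibitor remains useful for blocking extraction.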